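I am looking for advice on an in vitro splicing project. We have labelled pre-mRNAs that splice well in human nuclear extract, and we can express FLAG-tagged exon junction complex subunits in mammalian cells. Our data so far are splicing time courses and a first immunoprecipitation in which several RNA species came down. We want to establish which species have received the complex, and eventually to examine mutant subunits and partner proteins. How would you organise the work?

Build the work around resistance to 1% Empigen BB. With ATP, eIF4A3 grips RNA, and MAGOH–Y14 fastens it shut. That structure endures Empigen with no crosslink, so even Y14 brings down spliced mRNA through its partners. A mild pulldown alone can mislead, because eIF4A3 also associates with splicing complexes where nothing has been deposited. Empigen eliminates that contribution.

First, prepare a normal substrate and a 3′ splice-site mutant blocked before exon ligation. Make each with a roughly 15-nucleotide first exon as well, removing the deposition site 20–24 nucleotides upstream of the junction. Include an intronless RNA.

Second, supplement nuclear extract with FLAG-eIF4A3, FLAG-Y14 or tag-only cell extract, then splice for about two hours. Bait added afterwards will scarcely enter finished complexes.

Third, divide each reaction, leaving it uncrosslinked. Immunoprecipitate one portion in 20 mM HEPES pH 7.9, 200 mM NaCl, 2 mM MgCl₂, 0.2% Triton X-100, 0.1% NP-40 and 0.05% deoxycholate. Handle the other identically, but with 1% Empigen from binding through the final wash.

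Fourth, digest with proteinase K, purify the RNA and resolve it alongside 12% of the amount entering each pulldown. For every species, calculate:

Recovery = [(pulldown signal − tag-only signal) / input signal] × 0.12.

Finally, inspect the controls. The decisive one is stalled short-exon RNA, which only eIF4A3 should capture, and only without Empigen. Normal mRNA and stalled full-exon RNA should come down with either bait under either condition, because the resistant complex precedes ligation. Intronless RNA and spliced short-exon RNA should be close to background even in mild buffer.

Compare recoveries between portions, since the supporting evidence is qualitative and confined to one substrate family in human extracts. Survival indicates stable assembly without establishing direct bait–RNA contact. It is known for wild-type eIF4A3 and Y14, so test your mutants and later arrivals such as BTZ or UPF3b individually.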